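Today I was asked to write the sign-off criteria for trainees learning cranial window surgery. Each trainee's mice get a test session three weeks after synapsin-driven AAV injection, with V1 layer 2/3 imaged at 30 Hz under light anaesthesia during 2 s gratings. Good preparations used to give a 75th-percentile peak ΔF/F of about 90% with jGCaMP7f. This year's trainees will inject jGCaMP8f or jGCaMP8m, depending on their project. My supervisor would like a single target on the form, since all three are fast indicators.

Give each indicator its own target, I'll tell her. Multiplying 90% by 0.4 gives about 35% for jGCaMP8f, while 0.85 gives about 75% for jGCaMP8m; jGCaMP8s would need 1.9. All three outperform jGCaMP7f on single spikes, but 30 Hz sampling misses fleeting peaks, and rapid decay probably reduces summation. One shared target could fail excellent jGCaMP8f surgeries. These are rough centres for our gratings and frame rate, so I'll set pass limits from experienced surgeons' mice expressing each indicator, and remeasure if either setting changes.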